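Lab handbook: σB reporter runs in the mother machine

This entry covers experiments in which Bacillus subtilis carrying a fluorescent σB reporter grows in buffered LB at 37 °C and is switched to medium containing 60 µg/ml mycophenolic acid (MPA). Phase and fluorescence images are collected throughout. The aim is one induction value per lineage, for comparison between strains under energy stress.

Plan for a run lasting many hours. MPA needs about 190 minutes to give half-maximal signal, which then climbs further and stays high. The one-hour schedule that suits 40 µM CCCP (half-maximal near 20 minutes, then transient) would miss most of it.

1. Time dye through the tubing, and switch pumps early by that delay, because the response starts from arrival.
2. Grow cells for 10–12 hours after loading, so that baselines reflect exponential growth.
3. Image an MPA-only pilot every 10 minutes for at least 10 hours. The timings above come from one setup and need checking on yours.
4. Calculate (mean signal − baseline)/(maximum − baseline), and score where this stays above 0.9. Without a pilot, allow 6–8 hours, which is an extrapolation.
5. Average four to six plateau frames per lineage and subtract its baseline. Confirm that the mean is flat, since a slower strain otherwise looks weaker.
6. Include DMSO and ΔrsbP controls for specificity, and compare averages with and without dying or crowded lineages, which create false peaks.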